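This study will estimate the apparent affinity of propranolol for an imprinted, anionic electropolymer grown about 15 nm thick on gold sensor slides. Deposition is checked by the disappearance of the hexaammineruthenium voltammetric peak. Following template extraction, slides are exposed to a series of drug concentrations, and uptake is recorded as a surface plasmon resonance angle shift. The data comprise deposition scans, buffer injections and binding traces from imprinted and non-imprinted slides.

The analysis will use ordinary equilibrium fitting. Probe choice would need reconsidering if uptake were inferred from lost redox current, because a thin extracted film may barely impede hexaammineruthenium whether occupied or empty. Here uptake is measured optically. The probe only verifies coverage before extraction, and it will be retained for that purpose.

Each trace will be zeroed to its pre-injection baseline and corrected for buffer drift and bulk refractive index changes. Responses will be averaged over a fixed plateau window. Injections that do not reach a plateau will be flagged and omitted from equilibrium fits.

For each imprinted slide, response R will be fitted against concentration C as R = Rmax × C/(Kd + C), where Rmax is the saturation response and Kd is the apparent dissociation constant. A linear nonspecific term will be added if the controls support it. Non-imprinted curves will be reported alongside, and residuals will be inspected for evidence of unequal sites. Uncertainty will come from independently prepared slides. If responses do not approach saturation, Kd will be reported as unresolved.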